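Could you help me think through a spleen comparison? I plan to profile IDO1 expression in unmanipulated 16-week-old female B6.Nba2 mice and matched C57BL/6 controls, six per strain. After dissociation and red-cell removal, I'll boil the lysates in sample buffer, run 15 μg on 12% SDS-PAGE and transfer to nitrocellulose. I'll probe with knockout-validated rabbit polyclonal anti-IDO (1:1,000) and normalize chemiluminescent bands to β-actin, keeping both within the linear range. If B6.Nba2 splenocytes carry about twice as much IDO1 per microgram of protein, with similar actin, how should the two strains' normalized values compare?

The main practical concern is that IDO1, at roughly 42–45 kDa, runs almost on top of β-actin. If you reprobe the same membrane, leftover signal from one could enter the other's measurement and distort the ratio. This is easily avoided by imaging IDO1 first and confirming that its signal is gone before probing actin, or by running actin on a parallel gel.

Lupus-prone B6.Nba2 spleens may also carry more immunoglobulin, whose heavy chain runs nearby at about 50 kDa. To inflate your result, it would have to both bind the anti-rabbit secondary appreciably and merge with the IDO1 band. Washed cells, a cross-adsorbed secondary and a well-resolved gel make that unlikely, and a secondary-only strip would reveal it.

With similar actin and both signals in the linear range, the B6.Nba2 normalized values should be about twice those of C57BL/6, so roughly 2 if you set the control mean to 1. That describes IDO1 abundance across the whole splenocyte population, and could reflect more IDO1-expressing cells, more protein per expressing cell, or both.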